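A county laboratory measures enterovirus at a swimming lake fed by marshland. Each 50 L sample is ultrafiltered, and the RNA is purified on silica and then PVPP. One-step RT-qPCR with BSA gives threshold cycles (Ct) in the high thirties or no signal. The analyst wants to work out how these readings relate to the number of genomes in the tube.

Suppose surviving humic substances let only a fraction f of N genomes become cDNA. At amplification efficiency E, threshold requires fN(1 + E)^Ct copies, so clean standards make you underestimate N by 1/f = (1 + E)^ΔCt, where ΔCt is the delay. BSA may barely shorten that delay. Therefore, alongside 400 ng/µL BSA, **add T4 gene 32 protein at 25 ng/µL final**. It probably assists reverse transcription and can recover several cycles. Evidence is limited and mixed, so measure ΔCt between equally spiked extract and water, with and without it.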